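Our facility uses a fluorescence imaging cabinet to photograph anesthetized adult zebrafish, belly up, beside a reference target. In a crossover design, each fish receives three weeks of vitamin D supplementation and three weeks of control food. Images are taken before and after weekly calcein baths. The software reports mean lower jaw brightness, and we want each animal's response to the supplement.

Each camera pixel collects light from every depth beneath it, so the jaw reading is

I = B + T + G,

where B is bone, G is background, and T is calcein in the dead keratin caps of the skin's breeding tubercles. Subtracting background and comparing diet periods leaves

Δ(I − G) = ΔB + ΔT.

Using a fish as its own control works only if ΔT is zero. However, a tubercle patch can shed and darken in a day, then resume staining 7–14 days later, all within one diet period. Prebath subtraction also fails, because the bath labels caps afresh.

The cabinet cannot resolve depth, so remove T by position. Map tubercles under a stereomicroscope at every visit, including unstained ones. Combine all maps for that fish, widen the excluded area until the glow fades, and apply it throughout. Outside it, calculate F = (mean bone − mean background) / mean reference, then compare postbath minus prebath F between diets.

If no resolvable bone remains, switch to confocal imaging. This exclusion is inferred from anatomy, so check it histologically.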